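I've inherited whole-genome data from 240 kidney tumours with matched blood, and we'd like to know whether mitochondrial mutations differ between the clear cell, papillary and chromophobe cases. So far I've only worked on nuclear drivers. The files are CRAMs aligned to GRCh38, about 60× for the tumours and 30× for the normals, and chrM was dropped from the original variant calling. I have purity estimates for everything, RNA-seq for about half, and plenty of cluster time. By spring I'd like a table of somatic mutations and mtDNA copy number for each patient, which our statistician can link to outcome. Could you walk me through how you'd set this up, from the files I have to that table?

I'd run GATK's mitochondrial Mutect2 workflow on all 480 samples, piloting ten pairs first. Check with samtools idxstats that chrM reads survived, and decode with the original reference FASTA. The workflow realigns to standard and shifted references to cover the circular junction.

Call tumour and blood separately, then count reads in both at every candidate, using base and mapping qualities of at least 30. Start with over 5% in tumour, support on both strands and under 0.5% in blood, reviewing borderline cases. Below 5%, systematic errors can inflate counts even at great depth, so go lower only if the added calls have the same substitution spectrum, without excess T>G. Use Haplocheck for contamination and matching haplogroups for pairing. Mask the error-prone positions 302 to 316, 513 to 525, 3105 to 3109 and 16180 to 16195, and inspect recurrent low-level calls for nuclear mitochondrial insertions. Expect roughly one or two mutations per tumour, mostly transitions, and annotate with VEP.

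For copy number, run mosdepth and multiply the ratio of mean chrM to autosomal depth by (purity × ploidy + 2 × (1 − purity)). This averages over all cells in the sample. Estimate ploidy with ASCAT if needed, because chromophobe tumours lose many chromosomes.

Use the RNA-seq to support calls, remembering that RNA modifications mimic mutations. Give your statistician a variant table and a patient table containing subtype, mutation count, truncating status, highest allele fraction, copy number, purity, age, stage and batch. Have eosinophilic chromophobe cases reviewed first, since a few misclassified oncocytomas could skew the comparison.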